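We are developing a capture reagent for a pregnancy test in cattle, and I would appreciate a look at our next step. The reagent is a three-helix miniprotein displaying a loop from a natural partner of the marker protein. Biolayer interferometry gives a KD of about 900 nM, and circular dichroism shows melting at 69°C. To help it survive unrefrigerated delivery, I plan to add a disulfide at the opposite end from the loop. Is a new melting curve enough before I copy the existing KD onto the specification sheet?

Measure binding again, because the old KD could be wrong by more than tenfold for the new molecule.

In a simple model, apparent KD = intrinsic KD / f, where f is the fraction of molecules shaped correctly for binding. Circular dichroism reports helix content and cannot tell you f. Your helices could be fully formed yet shifted, and because they are stiff, fastening their distant ends could move the loop into place. Your shipping modification might therefore be your best affinity modification too. I would proceed as follows.

1. Establish what the loop can reasonably deliver. In the natural partner, mutate any marker contacts missing from your graft and measure the KD. If it is already near 900 nM, expect little gain. If it is much lower, you have room to improve.
2. Scan the entire model for pairs on different helices with Cβ atoms about 3.5–4.5 Å apart and a modeled χ3 near ±90°. Keep the residues that touch the marker or shape the loop.
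3. Order three single-disulfide constructs. One should join the far ends of the helices entering and leaving the loop, using only scaffold positions. Another should sit near the graft junctions, and the last should connect the loop to the remaining helix.
4. Purify each monomer and use a nonreducing gel to exclude covalent dimers, which can appear to bind tightly through avidity.
5. Test every construct alongside the original. Start with 5 nM to 50 µM, then give each protein its own twofold series centered on its estimated KD. Extend dissociation long enough to see a slower decay.
6. Choose by KD and off-rate, compare with your benchmark, and confirm that the choice tolerates shipping. A complex structure would help verify the geometry.

Support for distant crosslinks is narrow and the mechanism is inferred, so yours may not win. Whichever you ship, print its own measured KD.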